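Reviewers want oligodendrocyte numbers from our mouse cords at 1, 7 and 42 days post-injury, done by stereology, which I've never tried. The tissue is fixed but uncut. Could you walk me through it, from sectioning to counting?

Use the optical fractionator, which gives total numbers unaffected by swelling or atrophy. You'll need a motorised microscope with stereology software, so book your core and practise on a spare cord.

1. Take a fixed length, say 6 mm centred on the epicentre, from every cord, including uninjured controls. Sink in 30% sucrose and freeze in OCT.

2. Cut serial 40 µm transverse sections, keeping them all in order. Mount directly, because lesioned sections fall apart when floated.

3. Take every twelfth section from a random start, giving about twelve.

4. Stain for CC1, Olig2 and DAPI, using 0.3% Triton and about 48 hours in primary. Confirm labelling through the full depth.

5. Code the slides, outline grey and white matter separately at low power, and count with a 60x or 100x oil objective.

6. Pilot a 40 by 40 µm frame, 200 by 200 µm grid and 12 µm disector with 3 µm guards, measuring mounted thickness as you go.

7. Count double-positive cells whose nuclei come into focus within the disector without touching the exclusion lines. Insist on nuclear Olig2, because grey matter neurons near the lesion can be CC1-positive at day 1 and would inflate the count.

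8. Multiply the count by the reciprocals of the section, area and thickness sampling fractions.

Adjust the grid to give at least 200 cells per animal and a Gundersen coefficient of error below 0.1. Pilot on a day 7 cord, where depletion and debris make counting hardest.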